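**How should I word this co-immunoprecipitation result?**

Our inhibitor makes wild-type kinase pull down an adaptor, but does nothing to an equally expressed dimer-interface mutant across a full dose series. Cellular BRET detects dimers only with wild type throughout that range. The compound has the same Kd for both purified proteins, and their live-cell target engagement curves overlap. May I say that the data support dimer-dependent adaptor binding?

**Best answer**

People normally read a lost response as dimer dependence, which goes wrong when the interface mutation also loosens drug binding and leaves the kinase underoccupied. Your matching Kd values and overlapping engagement curves exclude that explanation, and your BRET shows that the dimers are gone.

The normal reading therefore holds. Divide the adaptor signal by the recovered kinase signal at each dose, plot both constructs on one scale, and show the binding and BRET data beside them. Write that the results support a dimerization requirement for this inhibitor's effect.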